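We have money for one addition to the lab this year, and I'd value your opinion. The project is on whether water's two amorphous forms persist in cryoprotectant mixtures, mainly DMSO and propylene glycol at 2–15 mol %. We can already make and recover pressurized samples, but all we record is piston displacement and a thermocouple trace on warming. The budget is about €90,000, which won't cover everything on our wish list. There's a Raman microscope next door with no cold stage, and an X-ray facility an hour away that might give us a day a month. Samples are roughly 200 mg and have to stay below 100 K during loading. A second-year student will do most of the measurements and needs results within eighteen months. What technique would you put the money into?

I would buy a cold-loadable DSC and use the X-ray days for structure. A densified solution that merely relaxes can give a volume step, an exotherm and a halo shift much like water's, so your present signals cannot establish two forms. Glass transitions help separate the cases, and your student could measure daily. It could take most of the budget, and many models cannot load cold enough, so insist on a demonstration below 100 K without frosting. Keep some money for a cold transfer holder.

Start with pure water, then 2, 5, 10 and 15 mol % and a concentrated reference, each with an uncompressed control where it vitrifies. Pressure-anneal, scan just past the exotherm, anneal below crystallization, cool and rescan. A separate, lower glass transition in the dense state supports two forms, while the same large one in both scans favors relaxation. The rescan alone cannot decide it. This test varies with preparation and may not carry over to your solutes, so check key compositions early by diffraction every 2 K, looking for coexisting halos.

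If no suitable DSC fits the budget, buy a liquid-nitrogen cryostat for the Raman microscope, with regular access secured in writing. Allow roughly €25,000 to €50,000, including a long-working-distance objective and cold loading equipment. The water stretching band distinguishes high-density, low-density and crystalline ice, and mapping can reveal coexistence on the micron scale. Measure chips near 80 K after annealing in 5 K steps, using a few milliwatts and checking for laser heating. A few percent HOD gives a simpler OD band largely clear of the solute CH stretches, although propylene glycol's hydroxyls will contribute.

A diffractometer with a cryostage is probably beyond reach.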